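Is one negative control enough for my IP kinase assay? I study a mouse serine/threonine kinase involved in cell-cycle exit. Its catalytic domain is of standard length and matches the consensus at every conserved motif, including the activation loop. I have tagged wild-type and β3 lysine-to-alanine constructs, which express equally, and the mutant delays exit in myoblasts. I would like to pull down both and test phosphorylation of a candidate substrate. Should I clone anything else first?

Best answer: Go ahead with what you have. Extra mutants earn their keep when a kinase has odd motifs or large core inserts, as in a divergent DYRK, where the lysine mutant can remain roughly half active despite being dominant negative. Your domain has consensus motifs and a normal length, so near-background activity is the reasonable expectation. Assay equal amounts of the two immunoprecipitated proteins within the linear range, with the usual empty-vector pull-down beside them. Labelling with wild type alone supports phosphorylation that depends on your kinase's activity.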